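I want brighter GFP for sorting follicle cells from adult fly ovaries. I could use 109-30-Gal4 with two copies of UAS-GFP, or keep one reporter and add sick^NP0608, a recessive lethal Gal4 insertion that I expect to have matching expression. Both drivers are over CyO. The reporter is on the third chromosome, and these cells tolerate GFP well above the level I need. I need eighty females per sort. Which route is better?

Best answer: Most people would worry about GFP toxicity, but you say that your cells have tolerance to spare.

I'd look instead at the assumption that an engineered stock contributes only the feature you picked it for. Such stocks can also be missing a function that seems irrelevant, and when your design turns out to need it, the wrong thing takes the blame. An antiviral can look useless in mice bred without interferon receptors, for example, while working in normal cells, possibly because the drug needs the very pathway those mice lack.

Your drivers are the animals with something missing, since an enhancer trap can disrupt its host gene. Matching expression is a hint that two traps share a host. Stack them and you may lose the flies, then wrongly decide that a double dose of Gal4 is poisonous.

For this pair, the answer is known. 109-30-Gal4 is inserted in *sickie* (*sick*) and fails to complement sick^NP0608, so you have to handle it as a *sick* mutant chromosome. Straight-winged adults carrying both will be near zero instead of one third, and scaling up won't get you eighty females. Take the first route: use one copy of 109-30-Gal4 with two of the reporter, check the brightness on a small sort, and keep that same driver in every sample you compare.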